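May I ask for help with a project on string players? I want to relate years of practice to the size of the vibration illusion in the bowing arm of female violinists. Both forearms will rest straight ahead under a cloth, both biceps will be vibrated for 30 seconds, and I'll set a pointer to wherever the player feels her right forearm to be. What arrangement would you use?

Your readings come from vibration making the elbow feel straighter, and both arms can contribute. In young men with hidden, still, parallel forearms, adding left vibration costs the right illusion about 2–3°, roughly a fifth, even when pointing.

Swing the left forearm outward until perpendicular, equally elevated, to remove most of that influence. If you need to confirm the effect in women, compare left vibration on and off with forearms parallel, always vibrating the right, in randomised, rested trials within enough players to resolve 2°. Collect your main scores with the left arm turned out.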